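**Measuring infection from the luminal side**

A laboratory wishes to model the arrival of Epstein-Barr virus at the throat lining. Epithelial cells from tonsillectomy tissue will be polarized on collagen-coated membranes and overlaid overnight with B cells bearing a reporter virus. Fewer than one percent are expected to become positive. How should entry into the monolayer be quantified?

Locate every positive in orthogonal confocal views, staining nuclei and ZO-1 and excluding B cells by CD45. Even sealed tonsil cultures can carry positives on top, which bulk or top-layer counts wrongly assign to the sheet. Express positives sharing the junctional belt as a percentage of all cells sharing it, and record overlying and ambiguous cells separately. Overlying cells may predate exposure, but epithelia can also expel infected cells, as airway cultures do with rhinovirus. Consult unexposed inserts, earlier time points and apical washes to decide whether they represent entry.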